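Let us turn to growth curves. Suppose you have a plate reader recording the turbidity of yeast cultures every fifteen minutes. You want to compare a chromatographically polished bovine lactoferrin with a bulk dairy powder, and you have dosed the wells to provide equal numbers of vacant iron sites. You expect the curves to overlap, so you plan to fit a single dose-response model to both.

Those materials were processed differently, and nobody has checked for fragments. Whatever instrument you use, intact lactoferrin may be an order of magnitude weaker than fragment-rich powder at matched capacity. So run gels at 2 and 100 micrograms, and confirm any fragments by mass spectrometry. Then record dose series for each material untreated, iron-depleted and iron-loaded, at remeasured protein concentrations, and fit them separately. Comparing depleted materials reveals the source effect, and comparing treatments reveals the iron effect. Fragments remain a likely explanation, which you can test by digesting the intact protein.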